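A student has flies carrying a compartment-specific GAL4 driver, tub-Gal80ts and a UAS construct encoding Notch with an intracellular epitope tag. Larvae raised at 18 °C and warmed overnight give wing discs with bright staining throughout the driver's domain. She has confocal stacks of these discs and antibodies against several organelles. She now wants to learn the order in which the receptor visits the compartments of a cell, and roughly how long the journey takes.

**Question 1. How long should she induce, and why?**

She should start with two hours at 29 °C. Overnight induction mixes molecules of many ages, so every station on the route is occupied at once. It is tempting to assume that nothing will be detectable before six to eight hours, but two hours can already label single, well-separated cells among unlabelled neighbours. Each can be examined on its own, without making clones. Cells probably escape repression at different times, although that explanation is untested.

**Question 2. How does she turn this into a time course?**

She fixes one group straight after the pulse and returns the rest to 18 °C, fixing them one, two and four hours later. She searches the driver's domain at high magnification, takes stacks through the full cell height and judges background from the other compartment. This search matters because the first signal lies in endoplasmic reticulum (ER) puncta around the nucleus, which an apical image could miss. If labelled cells merge, she shortens the pulse, and if none appear, she lengthens it.

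**Question 3. What should she expect, and how does she check it?**

The initial puncta resemble endosomes, so she confirms their identity with Calnexin. At about one hour she looks for Golgi signal apical to the nucleus, using Golgin84. At two hours she looks across the entire apical membrane, with endogenously tagged Notch for comparison. At four hours she adds Rab5, Rab7 and a DNA stain to check endosomes and nuclei. The locations should appear in that order. Nuclear tag suggests cleavage, even if target genes remain undetectable. The subapical honeycomb needs a longer induction, around 14 hours.

These timings apply at 18 °C and rest on limited, qualitative evidence, so she should calibrate them for her driver. Any mutant should share the wild type's insertion site, and only gross trafficking defects will be clear.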